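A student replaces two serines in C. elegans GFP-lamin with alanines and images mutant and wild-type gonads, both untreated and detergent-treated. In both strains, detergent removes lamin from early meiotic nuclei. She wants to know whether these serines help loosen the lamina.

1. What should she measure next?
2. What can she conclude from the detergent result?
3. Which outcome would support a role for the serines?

1. She should measure (rim − background)/(interior − background) in single equatorial planes of the untreated nuclei. For each gonad, she then divides the transition-zone average by the mitotic average to get D.

2. She can conclude only that the lamin remains extractable. Phosphorylation elsewhere may allow washout even when lamin fails to shift inward normally.

3. A role is supported if wild-type D lies below 1 and mutant D lies reliably nearer 1. No cutoff is established, so she must compare the strains directly, counting gonads as replicates.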